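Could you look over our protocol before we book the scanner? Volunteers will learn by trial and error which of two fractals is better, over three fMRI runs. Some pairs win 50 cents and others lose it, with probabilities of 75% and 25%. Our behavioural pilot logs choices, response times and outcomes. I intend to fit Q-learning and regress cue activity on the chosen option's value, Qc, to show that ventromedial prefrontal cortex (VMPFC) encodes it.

The essential change is to measure confidence on every trial. Confidence rises with Qc and also correlates with VMPFC activity, so your regression could credit value with a confidence signal. Your logs cannot replace ratings, since people feel surer about gains than losses even at equal accuracy.

1. Show the fractals for 1.5–3.5 seconds, and reveal the button mapping after a jittered delay.
2. Between choice and feedback, ask for the probability, from 50% to 100%, that the better fractal was chosen. Randomise and record the cursor's start.
3. Reward honesty on randomly selected trials. Draw r between 50% and 100%. If the rating is at least r, pay a bonus for a correct choice. Otherwise, pay with probability r.
4. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. The winner must reproduce the learning curves, because poor value estimates unfairly favour confidence.
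5. Model cue, response, rating and feedback events, modulating the last three by response side, cursor displacement and prediction error. Establish the conventional cue effect with Qc, unchosen value (Qu) and any context value.
6. Now run the decisive model, with Qc and confidence modulating one cue regressor pooled over gains and losses. Disable serial orthogonalisation. Z-score both within participant and run, across conditions, so that their coefficients are comparable and the gain–loss difference remains.
7. In an independent VMPFC mask, test each coefficient against zero and compare them with a paired t-test. Claim value coding beyond confidence only if Qc survives.
8. Inspect the predictors' correlation, since heavy overlap blurs both estimates. Refit with separate cue regressors per condition, and test whether activity follows |Qc − Qu| and the previous rating, which both predict confidence.

If Qc drops out, value signals may still be present. Ratings might simply capture internal value better than your model does.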